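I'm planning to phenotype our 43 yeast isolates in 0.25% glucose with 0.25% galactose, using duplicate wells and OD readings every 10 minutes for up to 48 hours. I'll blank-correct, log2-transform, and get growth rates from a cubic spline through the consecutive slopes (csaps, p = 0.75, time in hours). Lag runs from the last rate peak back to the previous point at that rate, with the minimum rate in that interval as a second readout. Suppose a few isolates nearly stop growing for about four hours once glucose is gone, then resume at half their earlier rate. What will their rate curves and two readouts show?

A smoothing spline trades closeness to the data against curvature, and csaps weights the curvature by (1 − p)/p, which is one-third here. With points every sixth of an hour and default weights, the smoothing scale is roughly the fourth root of one-third times one-sixth, or half an hour. An abrupt change in rate will therefore be spread over a little more than an hour.

Could that fill in your dip or invent a comparable one? The pause would need to be only an hour or so long to be badly flattened, and yours is four. The spline can also overshoot beside a sharp change, but only by a few percent of the step, which is tiny beside a recovery to half the original rate. Your setting will resolve these isolates well.

So I'd expect a high glucose plateau, a fall into a broad trough near zero, a second peak about half as high, and a final decline as galactose runs out. The minimum rate will be approximately zero, possibly just below it.

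For the lag, you'll go back from that second peak, across the trough, to where the falling glucose rate passed through the same half-height value. That covers the four-hour pause plus the climb to the peak, so roughly five to six hours, or longer if recovery is gradual. Both readouts should clearly separate these isolates from ones that switch smoothly.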